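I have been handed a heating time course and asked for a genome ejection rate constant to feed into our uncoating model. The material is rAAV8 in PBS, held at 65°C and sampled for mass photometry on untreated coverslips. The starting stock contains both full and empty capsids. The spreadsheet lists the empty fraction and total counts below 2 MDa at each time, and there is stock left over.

I cannot fit either column yet. At time zero, the low-mass total may be mostly background from capsids binding and unbinding. Heating makes them stick, so that background should shrink just as real DNA appears. Neither a blank nor time zero gives me something valid to subtract.

I will recover the signed events and compute U = unbinding/(binding + unbinding) in mirrored capsid windows. Broad counts that follow U on both sides of zero stay out of my fit. A peak around 1 MDa counts as DNA only if nuclease removes it.

Empty/(empty + full) also worries me, because it rises without any ejection if full capsids disappear faster. Labs disagree about whether heat creates new empties at all. I need a repeat with verified empty-free stock, or with each population tracked against spiked pBR322 on APTES-coated glass. Empty fractions must exceed a verified full-only control's mean plus three standard deviations.

Paired nuclease digests will expose tethered genomes, and absorbance lost in a slow spin will reveal aggregation. Then I can see whether there is an ejection rate to fit.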